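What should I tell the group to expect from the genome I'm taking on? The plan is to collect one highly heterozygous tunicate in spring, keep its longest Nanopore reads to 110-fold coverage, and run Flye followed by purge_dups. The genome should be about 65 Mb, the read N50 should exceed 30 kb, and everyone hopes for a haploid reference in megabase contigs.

The reads sound excellent, but they describe two differing originals, and we want a single copy. Any method that follows overlaps has trouble where the trail divides. Throwing away one branch later leaves the other still cut off.

With divergent haplotypes as the branches, I expect a draft above 65 Mb, with duplicated BUSCO genes and avoidable breaks. Purging should shrink it, perhaps incompletely. N50 might even rise as short contigs vanish, without a single new join, so I mustn't mistake that for repair.

If the result falls short, I'll use the flagged haplotigs to identify the other allele's reads. That means LAST and last-split against all contigs, dropping reads placed on haplotigs, and starting Flye over with the remainder. I'll adjust the depth cutoffs each round and carry on until no haplotigs turn up.

I can tell the group that contiguity typically improves in the early rounds, but I can't promise a figure or steady progress. We'll keep every version and polish whichever best balances N50 against BUSCO duplication while retaining completeness.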